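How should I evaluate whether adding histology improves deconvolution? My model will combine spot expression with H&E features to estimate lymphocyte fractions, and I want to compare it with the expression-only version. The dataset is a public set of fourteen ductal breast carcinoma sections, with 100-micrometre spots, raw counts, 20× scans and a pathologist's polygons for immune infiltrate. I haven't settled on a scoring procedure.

Best answer: You're hoping to detect more than before, but your yardstick is one person's selection of regions. Agreement with a selection measures accuracy only as far as the selection is complete. Beyond that, each true find lowers the score.

If histology helps your model pick up lymphocytes outside the polygons, a simple inside-versus-outside metric may tell you that histology hurts. The gaps needn't be ragged edges, either. Annotators can skip a whole dense infiltrate, so the scoring procedure has to begin by auditing the supposed negatives.

Have both versions nominate spots outside the polygons with estimates above the slide's upper quartile plus 1.5 times the interquartile range. Combine the nominees with an equal number of random other spots and a sample from within polygons. Get an independent pathologist to grade the shuffled, spot-sized crops low, middle or high, blind to source and prediction. Nominees that exceed random spots on a one-sided rank-sum test and resemble polygon spots indicate omissions. Because your model and the reviewer read the same image, they could make the same mistakes, so seek confirmation from an independent stain if tissue is available.

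Report results with the original labels, with reviewed spots corrected, and without the disputed spots. If you can't find a reviewer, flag the suspect slides and give the exclusion analysis, but never change a label on your model's word alone.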